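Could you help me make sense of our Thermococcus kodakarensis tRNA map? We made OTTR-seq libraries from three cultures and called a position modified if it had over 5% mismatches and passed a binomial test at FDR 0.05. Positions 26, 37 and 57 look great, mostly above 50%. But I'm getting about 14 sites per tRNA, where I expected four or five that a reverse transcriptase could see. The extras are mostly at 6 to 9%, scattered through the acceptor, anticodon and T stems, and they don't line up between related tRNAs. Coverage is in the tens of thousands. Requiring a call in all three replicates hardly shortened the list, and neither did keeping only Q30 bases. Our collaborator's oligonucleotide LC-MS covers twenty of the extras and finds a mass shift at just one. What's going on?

Most extras are probably background at G and C, which fits the LC-MS. In OTTR-seq, unmodified G and C are noisier than A and U and often exceed 5%, and your stems are very GC-rich. Replicates and Q30 filtering don't remove systematic errors, and at your depth almost any excess passes a binomial test. I'd check three causes in order:

1. The cutoff sits within the G/C background. Plot mismatch rates by reference base and see whether the extras fall in the tail of ordinary Gs and Cs. If that's unclear, sequence a few unmodified in vitro transcripts to measure context-dependent errors.
2. Reads are mapping to the wrong tRNA. Related tRNAs often differ in their stems, so a few stray reads create reproducible mismatches. Collapse identical genes, use a complete mature reference (introns removed, CCA added), and recount unambiguous reads, merging tRNAs you can't distinguish. Don't simply allow fewer mismatches, which discards modified reads.
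3. Reads are misaligned near their ends or real modifications. Check adapter and UMI trimming, ignore the terminal three bases, and inspect nearby indels.

To tell these apart, open ten extras in IGV and sort reads by base. Mismatches that travel together and match another tRNA indicate cross-mapping, those confined to read ends suggest alignment trouble, and independent ones suggest enzyme error.

Meanwhile, keep FDR 0.05 and require over 10% for G or C and over 5% for A or U, adjusting these starting values to your plots. Check that your known sites survive, and list weaker significant calls as candidates. Follow up the one with a mass shift separately. It could be coincidental, since Thermococcus stems carry plenty of ac4C and ribose methylation that ordinary OTTR-seq largely misses.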